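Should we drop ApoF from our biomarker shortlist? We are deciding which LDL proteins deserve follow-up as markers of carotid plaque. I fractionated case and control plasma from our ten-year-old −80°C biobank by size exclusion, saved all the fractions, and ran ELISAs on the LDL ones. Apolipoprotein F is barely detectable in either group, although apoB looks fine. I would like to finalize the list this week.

**Best answer:** Don't drop it yet. A decade of freezing moves nearly all of LDL's ApoF into a peak around 96 kDa, so your readings could conceal a real difference. Assay your saved fractions through to beyond albumin. For each sample, add the ApoF amounts in the LDL and 96 kDa peaks, skipping the 470 kDa HDL-associated pool, which seems unaffected. Judge the candidate on that sum in storage-matched groups. It is only a lightly tested estimate, so verify that a fresh draw shows no 96 kDa peak.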